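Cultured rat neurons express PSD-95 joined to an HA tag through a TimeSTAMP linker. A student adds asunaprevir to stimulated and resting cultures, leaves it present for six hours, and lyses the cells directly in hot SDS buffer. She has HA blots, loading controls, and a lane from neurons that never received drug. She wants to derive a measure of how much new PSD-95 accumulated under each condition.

Dropping the inhibitor would erase the signal here. Omitting it helps when isolated vesicles must contain released cargo, because their cleavage fails to resume after washout. These neurons remain in drug until denaturation, so nothing depends on cleavage restarting.

Protein made well before dosing has shed its tag, while protein made afterward retains it. The full-length HA signal therefore equals background plus a term proportional to surviving new protein. Proceed normally: divide each band by its loading control, subtract the normalized no-drug value, and compare stimulated with resting cultures.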